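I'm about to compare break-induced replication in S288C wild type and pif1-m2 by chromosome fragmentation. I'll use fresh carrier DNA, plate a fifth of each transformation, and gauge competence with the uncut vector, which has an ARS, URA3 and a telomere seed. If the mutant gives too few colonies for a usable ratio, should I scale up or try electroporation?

Best answer: Both options assume that your standard reports only how well DNA gets in. If it also responds to the variable under study, collecting more of it preserves the bias. Microscopists see this with the calcium dye Fura-2, whose two signals can fade at different speeds, distorting the ratio however many cells are averaged. Your uncut vector is the second signal. Should genotype suppress it, any colonies you scrape together will give an inflated efficiency and understate the defect.

Change the control first. A seed-bearing circle can give no transformants in pif1-m2 even though it needs no repair, whereas an ordinary centromeric plasmid does transform it. The seed is probably why, though the mechanism is untested. Transform portions of one preparation with 100 ng of linear vector or a seed-free URA3 CEN/ARS plasmid, including your old circle as a diagnostic. If both circles fail, look at competence or selection. Otherwise, normalize to the seed-free counts, and redo wild type that way, since its ratio will shift too.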